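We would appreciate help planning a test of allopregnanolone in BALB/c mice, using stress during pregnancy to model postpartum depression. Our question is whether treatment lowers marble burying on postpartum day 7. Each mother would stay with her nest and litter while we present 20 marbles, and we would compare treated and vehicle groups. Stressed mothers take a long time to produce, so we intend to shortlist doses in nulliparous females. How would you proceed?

The litter is in the cage while you measure. Healthy C57BL/6J mothers bury about one marble in 20 under that condition, at home or in a new cage, which leaves almost nothing for a drug to reduce. Stressed BALB/c mothers on day 7 could behave differently, so begin with your own model.

Test five to eight untreated model dams with pups and about as many without. If the former bury zero to two and the latter clearly more, remove litters for the main experiment. Put each dam on 5 cm of sawdust, with her pups kept warm in another room. Wait 30 minutes, add 20 marbles, and after 20 minutes count those at least two-thirds covered. Separate vehicle controls for just as long, and report burying during pup separation.

As for the shortlist, repeated low-dose citalopram reduces burying in separated C57BL/6J dams but not detectably in nulliparous females, possibly because lactation increases sensitivity to such antidepressants. A neurosteroid needs its own assessment, so do your allopregnanolone dose finding in the stressed mothers.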